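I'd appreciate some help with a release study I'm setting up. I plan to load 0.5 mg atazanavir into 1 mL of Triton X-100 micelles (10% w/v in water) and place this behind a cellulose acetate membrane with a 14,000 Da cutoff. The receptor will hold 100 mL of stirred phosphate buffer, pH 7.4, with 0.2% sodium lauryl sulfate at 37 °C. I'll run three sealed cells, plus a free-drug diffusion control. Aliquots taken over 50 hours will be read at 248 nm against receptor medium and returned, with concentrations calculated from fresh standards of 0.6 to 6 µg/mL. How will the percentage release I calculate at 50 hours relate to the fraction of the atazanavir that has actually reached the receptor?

An atazanavir molecule starts inside a micelle and spends most of its time there, crossing the membrane only during brief spells in water. Once across, it is held by the sodium lauryl sulfate. Complete transfer would give about 5 µg/mL, with an absorbance of roughly 0.1 to 0.2.

A Triton molecule makes the same journey. Its micelles are too large to pass, but its monomers, about 625 Da, cross readily and are continually replenished. In the receptor they enter mixed micelles, which sustains the gradient throughout the 50 hours. Each carries an aromatic ring, and neither the blank nor the free-drug control accounts for it.

Triton absorbs weakly at 248 nm, near the trough between its bands, but it outweighs the drug 200 to one. Complete transfer would give 1 mg/mL and an absorbance of roughly a few tenths. The low monomer concentration limits transport, so a few to perhaps fifteen percent crossing is more plausible, depending on membrane area. Even that would mimic roughly five to several tens of percentage points of release, which is especially serious if the micelles retain most of the drug.

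The calculated release will therefore overestimate the fraction of atazanavir in the receptor, increasingly with time, and could exceed 100% if leakage is extensive. The exact excess needs measuring. Drug-free Triton micelles should be run in identical cells and their absorbance subtracted at each time, with a band near 275 nm confirming leakage. Preferably, atazanavir should be quantified by HPLC that separates it from Triton.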